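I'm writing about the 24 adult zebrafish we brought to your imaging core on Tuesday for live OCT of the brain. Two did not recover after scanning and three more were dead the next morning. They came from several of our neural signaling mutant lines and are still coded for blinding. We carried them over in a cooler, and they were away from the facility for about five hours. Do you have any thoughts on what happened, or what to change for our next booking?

I'm sorry about your fish. My best guess is prolonged anesthesia with poor gill flow, compounded by cooling, low oxygen or ammonia during holding. A sensitive line is also possible.

Ask someone outside the analysis to compare the deaths with genotype, scan order and time under, preserving your blinding. Long scans implicate anesthesia, late deaths in the order suggest holding, and clustering by line suggests sensitivity. Please have your vet check the survivors today.

Next time, bring smaller batches, fasted for 24 hours, at about two fish per liter in aerated water at 26 to 28°C. Anesthetize singly with fresh, buffered solution, perfuse the gills for scans beyond a few minutes, and watch each fish recover. Start with a short pilot, lowering the dose for any suspect line. If any could be dopamine β-hydroxylase (dbh) nulls, which often die after standard 160 mg/L tricaine, start all coded fish at 80 mg/L, checking in the pilot that this is safe and sufficient for a whole scan.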